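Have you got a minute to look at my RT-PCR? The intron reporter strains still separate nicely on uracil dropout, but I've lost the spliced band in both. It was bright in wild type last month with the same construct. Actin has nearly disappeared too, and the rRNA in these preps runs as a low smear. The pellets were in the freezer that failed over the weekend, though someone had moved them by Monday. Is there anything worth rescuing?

Your strains and growth result are worth keeping, but I'd discard those RNA preps and pellets. Smeared rRNA and vanishing actin mean general degradation, almost certainly because the pellets thawed before they were moved. The missing spliced band tells you nothing about splicing, and re-extracting won't repair the damage.

Regrow both strains from your current plates or an unaffected glycerol stock, using the same medium as last month. Harvest at an OD600 of about 0.5 to 0.8, then extract immediately or snap-freeze and store at minus 80 °C. Check for two sharp rRNA bands before doing the RT. If last month's cDNA was stored elsewhere, run it alongside as a positive control.

If the fresh RNA also smears, suspect RNase in the extraction or gel, and replace the water and buffers. If the rRNA looks good but actin stays weak, replace the RT reagents, especially if they shared that freezer.

Only an irreplaceable sample would justify a salvage attempt. Random priming and qPCR amplicons under about 100 bp may detect something, but I wouldn't publish splicing ratios from it, since the two forms may have degraded differently.

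If your glycerol stocks were in that freezer too, streak them today and make new ones. Yeast usually survives a thaw, so this should only cost you a few days.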